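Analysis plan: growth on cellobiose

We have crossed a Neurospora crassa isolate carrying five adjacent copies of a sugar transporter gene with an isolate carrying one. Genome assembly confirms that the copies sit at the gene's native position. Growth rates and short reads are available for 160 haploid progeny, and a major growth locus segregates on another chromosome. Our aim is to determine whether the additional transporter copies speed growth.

We will test measured copy number directly. Arrays can gain or lose units within one cross, so flanking markers may record ancestry correctly yet conceal a dosage effect from a scan.

For every phenotyped offspring, we will divide mean deduplicated repeat depth by single-copy flanking depth. We will then regress growth on this count within each genotype at the major locus, because the effect may appear in only one. We will call dosage unimportant only if both genotypes span a useful range of counts and both confidence intervals exclude a meaningful slope.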